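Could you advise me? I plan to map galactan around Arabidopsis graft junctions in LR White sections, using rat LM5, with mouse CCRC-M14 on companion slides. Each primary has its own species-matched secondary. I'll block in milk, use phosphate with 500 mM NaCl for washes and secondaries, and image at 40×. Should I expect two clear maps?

Most people would worry about secondaries cross-reacting, but your primaries are on different slides. I'd look instead at the plentiful ingredient you never vary, because at high concentration even a supposedly passive component can govern the outcome. In Ilyonectria fungi, for unknown reasons, the sugar that supports wall-free cells can decide whether introducing DNA works at all.

Your counterpart is the salt. It suits CCRC antibodies, but one laboratory's experience is that LM and JIM binding can become unreliable, probably through weaker attachment to the glycan. Your LM5 map may have gaps that you'd read as galactan-poor tissue.

Give the LM5 slides 100 mM NaCl in 10 mM potassium phosphate, pH 7.2, for all washes and the secondary dilution. Keep 500 mM for CCRC. If only LM5 looks dim, test both concentrations on adjacent sections before replacing the secondary or interpreting the gaps.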